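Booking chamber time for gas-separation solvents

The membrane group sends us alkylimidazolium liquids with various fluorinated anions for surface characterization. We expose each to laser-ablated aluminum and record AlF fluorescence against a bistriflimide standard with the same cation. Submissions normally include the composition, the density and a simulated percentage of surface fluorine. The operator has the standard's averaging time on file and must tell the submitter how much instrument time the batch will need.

1. Look up the anion's measured signal ratio, r, before quoting. Defaults are 0.07–0.10 for triflate and 0.9–1.3 for tetrafluoroborate. Do not scale by the submitted percentage, because it can overpredict triflate more than tenfold and underpredict tetrafluoroborate severalfold.

2. Book a pilot for any anion without a record. Leave room for less than a tenth of the simulated prediction, since sharing CF₃ groups with the standard does not ensure a similar yield.

3. Quote the standard's time divided by r for signal shot noise, or by r² for dominant background. This preserves signal-to-noise and can mean 200 times longer for triflate.

4. Run faint samples at high fluence first, because they may otherwise be unquantifiable.

5. Bracket samples with the standard at unchanged fluence, since fluence affects yield. End the delay integration before wall-scattered AlF arrives and inflates it.

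6. Confirm unexpected weakness with a separately sourced batch checked by proton and fluorine NMR, to exclude a bad bottle.

7. Log our own ratios and use them thereafter, because the defaults rest on a single apparatus and few salts.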